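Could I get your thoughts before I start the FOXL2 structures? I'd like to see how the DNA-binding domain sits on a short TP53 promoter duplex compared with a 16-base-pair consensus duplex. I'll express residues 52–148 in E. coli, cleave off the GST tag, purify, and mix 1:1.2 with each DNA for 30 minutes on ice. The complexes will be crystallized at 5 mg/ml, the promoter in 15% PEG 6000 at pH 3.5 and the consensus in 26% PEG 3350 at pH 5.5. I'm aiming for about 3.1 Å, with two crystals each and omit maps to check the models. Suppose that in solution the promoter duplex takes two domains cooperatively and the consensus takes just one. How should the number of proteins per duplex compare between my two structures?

Let's follow one domain into the drop. On ice, it meets slightly more than one duplex per protein, so we might worry that the domains spread out singly. But cooperativity favours joining an occupied promoter, giving doubly bound duplexes plus free DNA. At 5 mg/ml we have roughly 0.4 mM protein, far above typical forkhead dissociation constants, and half an hour is ample. The spare DNA can stay in the mother liquor.

Next our domain meets PEG and acid, and waits for days. At pH 3.5, some carboxylates, cytosines and adenines become protonated, which can weaken the duplex or alter contacts. However, the lysines and arginines stay positive, the phosphates stay negative, and the high concentration supports binding. To lose the second domain, we would need affinity to fall by orders of magnitude, or a lattice that strongly selects singly bound DNA. Both are possible, but nothing here points to either.

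Could packing add a domain to the consensus instead? It would need an ordered position on a short duplex whose preferred site is already taken, while competing against spare empty sites. That seems unlikely, and at 3.1 Å our omit maps should readily show a whole domain gained or lost.

So we should expect two proteins per promoter duplex and one per consensus duplex, matching solution. We should count them after generating symmetry mates, since the asymmetric unit may hold part of a complex or several, and check that each recognition helix sits in a major groove.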